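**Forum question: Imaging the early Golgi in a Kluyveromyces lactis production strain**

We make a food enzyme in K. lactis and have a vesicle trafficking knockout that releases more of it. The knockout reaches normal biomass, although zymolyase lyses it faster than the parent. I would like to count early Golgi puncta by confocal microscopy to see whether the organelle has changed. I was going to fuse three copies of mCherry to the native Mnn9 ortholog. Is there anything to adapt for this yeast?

**Best answer**

I would change the protein you tag. The zymolyase result suggests an altered wall, and Mnn9 is part of the machinery that makes wall mannan.

In Saccharomyces cerevisiae, the trafficking mutant ecm9Δ grows normally, yet bulky Mnn9 or Anp1 fusions can be unobtainable in it. The likely reason is that a mildly impaired enzyme becomes intolerable in an already strained pathway. Its Golgi also contains less of both proteins, which depend on retrograde traffic for their position. In your knockout, similar depletion could look like a loss of cisternae, and using a single mCherry would not cure it.

Here is how to proceed.

1. Catalog the knockout's defects, adding calcofluor white sensitivity and glycosylation status to what you know.
2. Rule out the affected pathway for both main and backup markers. Vrg4 is excluded because it imports the enzymes' GDP-mannose.
3. Look for an unrelated Golgi protein already tagged in your knockout. For ecm9Δ, the starting choice is Yol107w with C-terminal 3×EGFP. A K. lactis ortholog, if present, is only a candidate.
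4. Transform parent and knockout together, including a locus you know accepts tags. SEC7 is worth trying, though it marks the late Golgi. Verify integration by PCR.
5. Change markers if failure is specific to your candidate in the knockout. Stray survivors may have suppressors or truncated tags. Testing lethality takes tetrads from a tagged heterozygous diploid.
6. Colocalize the new marker with Anp1 in the parent and compare it with Sec7 in both strains.
7. Measure cellular and punctate fluorescence before interpreting counts, and confirm that complementation reverses the difference.

I am extrapolating from one deletion in one background of another species, where lethality is only inferred. Even there, red Yol107w needs validation for brightness, tolerability and cis specificity. If your glycosylation and recycling prove intact, Mnn9 remains reasonable.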